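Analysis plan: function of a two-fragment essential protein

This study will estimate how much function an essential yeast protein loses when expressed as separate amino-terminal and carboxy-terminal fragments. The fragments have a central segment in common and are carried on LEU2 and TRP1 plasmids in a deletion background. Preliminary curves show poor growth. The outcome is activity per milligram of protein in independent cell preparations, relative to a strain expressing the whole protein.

**Eligible cultures.** Only cells kept without leucine and tryptophan on all maintenance plates and in all liquid stages will be analysed. A single overnight passage in rich medium disqualifies a culture. Viability cannot guarantee the split state, because recombination within the common segment may recreate the whole gene. Faster revertants would then bias the estimated defect towards zero.

**Growth.** Both strains will carry both markers and grow at 30°C in 0.67% yeast nitrogen base, 2% glucose and the appropriate dropout supplements. Incubations will last Ts × log2(target OD/starting OD), where Ts is the strain's doubling time in this medium. Cells will be collected in logarithmic phase, with yield adjusted through volume.

**Exclusions.** Support for rapid reversion is limited, and double selection may spare recombinants retaining both markers. Before activity is examined, all preparations will be immunoblotted with antibodies recognising both fragments, alongside the control. Split-strain samples showing full-length protein will be discarded. Unusually rapid growth will be flagged.

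**Estimate.** The split-to-control activity ratio and its confidence interval will be calculated from the accepted preparations.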